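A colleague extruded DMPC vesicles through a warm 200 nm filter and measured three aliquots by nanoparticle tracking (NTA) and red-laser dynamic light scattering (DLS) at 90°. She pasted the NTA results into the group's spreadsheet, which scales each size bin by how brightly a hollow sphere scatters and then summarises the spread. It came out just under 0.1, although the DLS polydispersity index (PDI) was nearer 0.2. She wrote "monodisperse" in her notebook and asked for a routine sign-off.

Signing this off would label a probably polydisperse sample as uniform. The spreadsheet multiplies counts by d⁴[sin(qd/2)/(qd/2)]², with d the diameter and q the scattering vector. That seems a fair way to match DLS, but it typically produces a relative variance about 40% lower than PDI, and the shortfall can exceed half. Her two numbers fit that pattern. Nor does the conversion generally improve agreement in mean size.

The likely cause is that, with these optics, the multiplier favours vesicles near 225 nm and almost erases both small ones and those near 350 nm. It also cannot replace anything the camera missed.

She should redo the analysis as follows.

1. Return to the tracks and run an iterative maximum-likelihood estimate from a flat starting distribution. End when chi-squared between measured and predicted mean squared displacement histograms changes by under 1%. Avoid track-by-track sizing, which usually adds width. Accept a lognormal fit only if its likelihood is comparable, since it usually removes width.
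2. Bypass the brightness column and calculate pᵢ = Nᵢ/ΣNᵢ from the fitted counts. This is the essential correction.
3. Compare m = Σpᵢdᵢ with the DLS cumulant diameter. Anything from equal to about 20% lower is ordinary, and the gap can reach 40% when PDI approaches 0.3.
4. Compare RV = Σpᵢ(dᵢ − m)²/m² with PDI. Either may be higher, normally by no more than 0.05 and occasionally by 0.08.
5. If the gaps are larger, test both instruments with monodisperse beads and inspect the sample for aggregates.
6. Record all three aliquots, marking NTA as number-weighted and DLS as intensity-weighted, and assess uniformity using both widths.

These tolerances are rough guides from limited evidence, and agreement would not prove either width correct. For now, with PDI near 0.2, the word "monodisperse" should come out of the notebook.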